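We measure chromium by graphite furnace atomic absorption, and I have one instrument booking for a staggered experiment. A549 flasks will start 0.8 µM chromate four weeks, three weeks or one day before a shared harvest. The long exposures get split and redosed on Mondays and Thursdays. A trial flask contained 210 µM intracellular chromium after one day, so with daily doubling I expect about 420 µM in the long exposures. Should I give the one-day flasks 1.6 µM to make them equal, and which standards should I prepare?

Hold off on 1.6 µM, because it could overshoot the long exposures about sixfold. Repeatedly passaged A549 cells can settle near one third of their first-day chromium, which would be about 70 µM for you. Neither redosing nor reduced growth guarantees a rise. Your forecast depends on constant uptake per cell, and that cannot be assumed over weeks.

Book additional furnace time for a two-week pilot at 0.8 µM. Check weekly for a plateau, always using the same harvest density, medium volume and delay after dosing. Divide the chromium in each digest by the total volume of the cells digested, then subtract the untreated value. Prepare standards covering the digest equivalents of roughly 15–320 µM in cells.

Your provisional acute dose is 0.8 × measured plateau/210, provided that 210 is also background corrected. A plateau of 70 gives about 0.27 µM. Test 0.1, 0.2, 0.3, 0.5 and 0.8 µM at the pilot's density and interpolate. This matters because the one-third figure has limited support, and equalising density may narrow the difference. Include sister flasks in the shared harvest to confirm the match.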